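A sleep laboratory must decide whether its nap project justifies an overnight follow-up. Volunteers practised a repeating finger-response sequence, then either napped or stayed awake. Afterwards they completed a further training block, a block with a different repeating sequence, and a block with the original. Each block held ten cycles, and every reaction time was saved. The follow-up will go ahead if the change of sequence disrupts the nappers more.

The decision depends on what the disruption score contains. Let trained reaction time be B and initial slowing be C. Predictions start adjusting within two or three cycles, so the transfer block averages B + fC, where f is the average fraction of slowing that remains. Readjustment raises the return block's average to B + r. The usual contrast is therefore

(B + fC) − (B + B + r)/2 = fC − r/2.

If napping changes f or r, it could hide or mimic a difference in C.

To isolate C, plot median correct reaction times per cycle. For each volunteer, subtract the median of the final training cycles from that of the first two transfer cycles. Skip the two opening trials for second-order sequences, and use the matching early training window if breaks affect speed.

Score adaptation as early minus late transfer, less the same training difference, and score recovery separately. Base the decision on the group difference in C, reporting whole-block costs alongside. These windows rest on limited gaze evidence, so prefer whole blocks if both groups' transfer curves are flat.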